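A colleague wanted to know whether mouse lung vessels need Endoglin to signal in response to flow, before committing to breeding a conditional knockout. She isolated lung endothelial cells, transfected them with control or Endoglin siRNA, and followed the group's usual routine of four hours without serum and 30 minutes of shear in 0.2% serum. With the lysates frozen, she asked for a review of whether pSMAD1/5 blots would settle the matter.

Repeat the experiment in 20% serum with no starvation, and let that version carry the conclusion. Lung endothelium is continually bathed in circulating BMP9. Diluting serum five-hundredfold leaves about 1–30 pg/mL, short of the roughly 50 pg/mL that half-activates ALK1. Endoglin helps gather scarce ligand, so weak bands from her frozen knockdown samples could reflect a shortage that a healthy mouse does not face.

She should also add a 24-hour harvest alongside the 30-minute one. Each needs both siRNAs under static, low-shear and high-shear conditions in identical medium, with high shear raised stepwise for the long run. In human umbilical vein cells given rich medium, losing Endoglin leaves the early response apparently intact and later elevates pSMAD1/5. A brief assay could therefore point her mouse work in the wrong direction.

That behavior is not established for mouse lung cells or intact vessels, so she must check it by comparing knockdown with control within each condition. The existing lysates remain useful for asking what happens when ligand is limiting.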